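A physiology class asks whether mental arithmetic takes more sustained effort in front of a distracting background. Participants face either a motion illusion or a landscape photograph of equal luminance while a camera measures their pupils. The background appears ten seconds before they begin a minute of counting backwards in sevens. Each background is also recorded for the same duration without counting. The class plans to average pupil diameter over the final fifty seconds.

**When does a late average mislead?**

It misleads when the question concerns responses to the images themselves. These can differ within half a second of onset, and a late window can miss a brief constriction to an illusion.

**Does that apply here?**

No. The hypothesis concerns only sustained effort, in a task that begins well after any onset dip has passed.

**How should the class proceed?**

They should average the final fifty seconds as planned, subtract the corresponding no-counting average for each background, and compare those differences within participants.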